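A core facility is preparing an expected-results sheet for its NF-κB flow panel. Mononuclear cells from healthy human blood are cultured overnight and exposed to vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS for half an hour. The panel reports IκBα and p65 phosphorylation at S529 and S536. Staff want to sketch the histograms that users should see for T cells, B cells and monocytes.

The customary prediction starts from the rule that T cells need PMA plus ionomycin, and so draws a large IκBα-high peak remaining after PMA. Its flaw is that the rule describes cytokine production, several steps beyond what this panel measures.

Start instead from the source of the signal. PMA enters cells and activates protein kinase C, regardless of antigen specificity. Protein kinase C drives IκB kinase, leading to IκBα destruction and p65 phosphorylation. This route can operate without a calcium ionophore.

Now let f be the responding fraction. The stimulated histogram is a mixture:

Observed distribution = (1 − f) × resting distribution + f × activated distribution.

For PMA-treated T and B cells, f is close to one. The resting term vanishes, leaving a single displaced peak. If the displacement is modest relative to peak width, it still overlaps vehicle, so counting events beyond a threshold underestimates f.

The monocyte pattern must come from observation. They show no robust PMA response at this time but respond strongly to LPS, which leaves lymphocytes unshifted. Both stimuli are therefore needed, giving this procedure:

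1. Incubate each donor's three tubes in a 37°C water bath for 30 minutes.
2. Add ten volumes of fixative and hold at 37°C for 10 minutes.
3. Permeabilize for 30 minutes on ice in methanol-based buffer, block and stain.
4. Identify T cells by CD3, B cells by CD20, and approximate monocytes as the remaining HLA-DR-positive cells.
5. Compare each with its own vehicle, expecting IκBα to move left and both phosphosites right. Determine the distances in a pilot.
6. Investigate reagent, temperature and fixation if PMA leaves many T cells behind.

The supporting evidence covers few donors at one dose and time, so verify the sketches locally, especially for fresh cells. It does not establish that ionomycin adds nothing.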